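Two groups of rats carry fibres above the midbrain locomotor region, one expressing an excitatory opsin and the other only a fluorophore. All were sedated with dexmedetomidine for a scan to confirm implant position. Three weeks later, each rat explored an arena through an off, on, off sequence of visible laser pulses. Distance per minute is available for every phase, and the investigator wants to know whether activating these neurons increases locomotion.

Let Δ be light-on minus baseline distance per minute. In drug state d, controls give mean Δ = L(d), the nonspecific change, while opsin animals give L(d) + S(d), where S is the opsin's contribution.

Subtracting undrugged controls from drugged opsin animals therefore leaves S(drug) + L(drug) − L(none). Whenever a drug alters the reaction to light, isolating S requires drugged controls.

Here the sedative cleared weeks before testing. Both groups contribute L(none), which cancels. Estimate S as usual, by mean Δ(opsin) − mean Δ(control), and report its confidence interval.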